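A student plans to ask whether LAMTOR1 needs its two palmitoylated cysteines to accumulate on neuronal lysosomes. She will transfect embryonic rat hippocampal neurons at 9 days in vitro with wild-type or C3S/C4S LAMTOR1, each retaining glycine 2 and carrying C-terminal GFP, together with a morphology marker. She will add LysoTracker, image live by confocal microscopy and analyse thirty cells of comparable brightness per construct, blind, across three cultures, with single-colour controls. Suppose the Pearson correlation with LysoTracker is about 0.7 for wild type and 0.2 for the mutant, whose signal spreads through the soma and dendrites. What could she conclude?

A newly made LAMTOR1 molecule loses its first methionine and receives myristate on glycine 2 while still being translated. That single chain allows only brief visits to membranes. Wild-type protein can then be palmitoylated on cysteines 3 and 4, which holds it long enough to accumulate on lysosomes. The mutant should still be myristoylated, since serines are well tolerated at those positions and the GFP is at the far end, but it would keep falling off. Both proteins have many hours to settle into these distributions, and live imaging spares them fixation and detergent extraction.

A molecule left without its anchor might instead aggregate, producing puncta that resemble another compartment. To explain a fall in correlation from 0.7 to 0.2, aggregates would have to capture much of the protein, and they should then appear as bright foci. The signal actually spreads through the soma and dendrites, in cells of similar brightness to the wild-type group, so aggregation is an unlikely explanation.

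The neuron, meanwhile, experiences dye loading, transfer to the microscope and illumination. Prolonged exposure to LysoTracker or strong light can disturb lysosomal acidity and weaken the reference signal. However, both groups receive the same handling, and the wild-type value shows that labelling works under these conditions. Even a selective loss of acidity in mutant cells would leave lysosome-bound GFP punctate, so it could not account for the dispersal.

She could therefore conclude that cysteines 3 and 4, taken together, are needed for LAMTOR1-GFP to accumulate efficiently on acidic, lysosome-related compartments in these neurons, and that retaining the myristoylation site is insufficient. Loss of palmitoylation is the likeliest mechanism, although the experiment tests the residues and does not measure their modification. It does not show whether either cysteine alone would suffice, or exclude a small remaining lysosomal pool.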